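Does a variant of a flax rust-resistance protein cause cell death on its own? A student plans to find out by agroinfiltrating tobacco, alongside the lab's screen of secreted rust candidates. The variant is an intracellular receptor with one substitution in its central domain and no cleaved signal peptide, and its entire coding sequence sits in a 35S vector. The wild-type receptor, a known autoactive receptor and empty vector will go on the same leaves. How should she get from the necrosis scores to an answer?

Begin with what produces a score. Agrobacterium delivers a gene, the leaf makes the encoded protein, and tissue dies if that protein sets off enough immune signalling. The score thus describes the protein encoded by the construct. It answers the biological question to the extent that this is the protein one meant to study.

For a secreted rust effector, that correspondence involves a choice. The fungus removes a signal peptide, and the experimenter must either predict the cut or leave the peptide on. In flax and tobacco, a genuine effector can lose most or all of its response when cut at the predicted site, while in flax another can fail when left whole. This is why secreted candidates are tested in both forms.

Now apply the same reasoning to the receptor. It has no cleaved signal peptide, and the construct encodes all of it. No predicted cut can have removed necessary residues, no artificially shortened product exists to accumulate poorly, and no secretion signal has been left attached. The full-length protein is the natural form, so one construct per receptor is the right design, and the ordinary procedure follows.

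First, suspend each culture at OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone, so that bacterial doses match. Second, infiltrate the variant and the three planned controls into separate patches on the same leaves, so that they share any leaf effects. Third, score after five days. The known autoactive receptor shows that the leaf can respond, empty vector shows the background, and the wild type shows what the receptor does without the substitution.

The student should run her four constructs as planned, and call the variant autoactive in this assay if it causes necrosis where the wild type and empty vector do not.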